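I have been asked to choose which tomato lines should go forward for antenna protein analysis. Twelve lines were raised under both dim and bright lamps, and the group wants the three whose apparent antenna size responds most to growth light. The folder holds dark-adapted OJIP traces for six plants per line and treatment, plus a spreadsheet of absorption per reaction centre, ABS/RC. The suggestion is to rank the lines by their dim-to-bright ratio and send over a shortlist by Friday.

The shortlist will only be as good as those ratios. Standard ABS/RC treats photosystem II units as independent, but closed centres can pass excitation to open neighbours. This slows the first part of the fluorescence rise and makes the flux look too small. Growth light can alter that connectivity, so the bias need not cancel. A ratio could shift by something like a quarter, and if the shift varies among lines I could pick the wrong three.

I will rebuild the values before ranking anything.

1. From every trace I need F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms, and the peak Fm. F50 is my origin throughout.

2. I calculate φ = 1 − F50/Fm, VJ = (FJ − F50)/(Fm − F50) and M0 = 4(F300 − F50)/(Fm − F50). Trapping is TR/RC = M0/VJ, and ABS/RC = (TR/RC)/φ.

3. The observed early rise is W = (F100 − F50)/(FJ − F50). Independent units would give WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

4. The curvature is C = (WE − W)/[VJ × W × (1 − WE)], and connectivity is p = C/(C + VJ). I expect p between zero and one. Negative or extreme values send me back to the trace, because C rests on a tiny difference.

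5. I multiply each trace's fluxes by its own 1 + C. A pooled factor would cancel out of the ratios and fix nothing.

6. I compare p among groups, test the line-by-light interaction, and rank the lines with and without correction.

Lines that lead both rankings are my safest choices. I will flag any whose place depends on the connectivity model and ask for chlorophyll content and CO₂ gain per absorbed photon to help decide. The correction has support from few species, and the cause of the curvature is debated, so I will label the adjusted values as model estimates.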